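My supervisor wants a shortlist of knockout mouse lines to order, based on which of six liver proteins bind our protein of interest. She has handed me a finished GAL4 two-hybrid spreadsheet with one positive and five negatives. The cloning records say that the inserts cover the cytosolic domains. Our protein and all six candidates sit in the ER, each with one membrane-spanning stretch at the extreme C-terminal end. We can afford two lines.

I cannot rank mice from this sheet yet. Every insert lacks its tail anchor, and that region may be what binds or what brings the partners into register. Any of the five negatives could be a partner lost during cloning. The positive, if its controls hold, tells me only that those two cytosolic domains suffice.

Before spending the money, I will reclone all seven proteins complete to their natural stops, placing GAL4 in front, in both bait and prey vectors. Whole proteins can work in this assay despite being anchored, so they will provide my main result. The old fragments will go on the same histidine and adenine selection plates, giving whole, mixed and doubly shortened pairs. I will verify expression and add empty vectors plus an unrelated ER tail-anchored protein to catch indiscriminate helices.

Experience with this is mostly in plants, so I will shortlist selective positives only after co-localization and reciprocal co-immunoprecipitation with N-terminal tags in liver cells. Candidates that remain negative will be marked as undecided.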